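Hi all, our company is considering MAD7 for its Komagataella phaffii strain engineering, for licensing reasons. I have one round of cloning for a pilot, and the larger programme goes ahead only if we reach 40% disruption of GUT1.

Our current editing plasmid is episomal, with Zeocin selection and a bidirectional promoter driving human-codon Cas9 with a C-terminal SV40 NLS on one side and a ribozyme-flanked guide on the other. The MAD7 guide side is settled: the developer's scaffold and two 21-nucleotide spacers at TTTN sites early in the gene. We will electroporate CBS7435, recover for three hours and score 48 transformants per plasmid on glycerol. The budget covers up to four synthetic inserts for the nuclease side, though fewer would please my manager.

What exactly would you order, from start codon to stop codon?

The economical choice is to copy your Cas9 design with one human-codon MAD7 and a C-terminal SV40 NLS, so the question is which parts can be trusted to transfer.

Your plasmid proves that one coding sequence and one signal work with Cas9. Neither has been tested with MAD7, where the message is different and the tag sits on a different protein surface. If every insert carries SV40, a poor signal would sink them all and look like a failure of the enzyme. That is a reason to vary the signal as well as the codons.

It does not identify a better signal, which is something only trial in this yeast has shown. Human-codon MAD7 with SV40 usually disrupts just a few percent of clones, while the NLS of the host's own Set7 protein can take it well past half. Different human optimisations still vary severalfold, and host codons often do badly. This knowledge is narrow, but it concerns GUT1.

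I would order four inserts. Three should run from ATG through full-length MAD7 without its stop, then one K. phaffii Set7 NLS and TAA, each using a different human-codon optimisation. The fourth should copy the first with PKKKRKV in place of the Set7 signal, which checks the effect in your plasmid. Pair each with both spacers, and retransform the best of the eight to confirm at least 20 disruptants in 48.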